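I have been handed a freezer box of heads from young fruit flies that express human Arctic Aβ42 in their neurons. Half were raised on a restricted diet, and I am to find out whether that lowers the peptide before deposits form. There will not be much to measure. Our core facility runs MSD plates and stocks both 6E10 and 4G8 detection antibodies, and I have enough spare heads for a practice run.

My first instinct is to look up the epitopes and cross off 4G8, since Arctic changes residue 22, inside its binding site. But a substitution need not abolish binding, and sensitivity also depends on background, accessibility and which peptide forms are present. In young homozygous Arctic mouse brain, 4G8 is reportedly the more sensitive detector. That evidence is thin and may not carry over to flies, so my extracts must decide.

I will pool the spare heads and run one dilution series with both detectors, starting concentrated and matching the buffer in the standards. I will keep whichever quantifies Aβ42 at the greatest dilution, provided that dilution-corrected values agree and spiked peptide is recovered acceptably. Synthetic peptide alone would tell me nothing about background from fly tissue.

Even the winner may under-read. Both diet groups make the same peptide, so a shared detection factor should cancel when I divide restricted by control. I will report that fold change, and calibrate with synthetic Arctic Aβ42 if anyone needs absolute amounts.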